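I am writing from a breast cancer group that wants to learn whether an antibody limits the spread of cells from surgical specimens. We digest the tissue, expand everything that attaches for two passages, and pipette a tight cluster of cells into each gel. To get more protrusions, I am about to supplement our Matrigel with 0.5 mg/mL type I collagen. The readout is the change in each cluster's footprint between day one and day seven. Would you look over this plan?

Expanding everything that attaches means you have almost certainly kept the tumour's fibroblasts. In a tight cluster, they can contract a collagen-containing gel until it fails, commonly near day five. Your footprint would then shrink whether or not the antibody worked, and 0.5 mg/mL is enough to cause trouble.

Make the gel from 4 mg/mL Matrigel only, and obtain your protrusions with a richer medium.

1. Culture tumour fibroblasts in DMEM/F12 plus 10% fetal bovine serum until 80–90% confluent. Centrifuge the supernatant, filter it at 0.22 µm, and keep a pool at −80°C.
2. In a 96-well plate, let a 30 µL Matrigel base firm up for two hours. Deliver 5,000 cells in 5 µL into a fresh 10 µL layer above it.
3. Feed with one part supernatant to one part complete Endothelial Cell Growth Medium 2.

These conditions come from a small amount of head and neck work and may not transfer to breast. Before using antibody, follow each specimen for seven days, checking for invasion and retraction, and stain for E-cadherin and vimentin to see that both cell types survive.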